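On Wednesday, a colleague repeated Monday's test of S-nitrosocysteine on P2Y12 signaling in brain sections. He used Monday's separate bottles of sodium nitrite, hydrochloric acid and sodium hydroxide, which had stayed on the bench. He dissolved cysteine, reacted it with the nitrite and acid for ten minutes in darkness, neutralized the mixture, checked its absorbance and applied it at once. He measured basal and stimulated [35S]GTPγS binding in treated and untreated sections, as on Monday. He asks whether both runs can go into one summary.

Both runs can be included, and his preparation needs no change. Two days on the bench would matter if the finished donor had been standing there. S-nitrosocysteine aged in light and air can wipe out most receptor-stimulated binding, probably through decomposition products that have not been identified. Such a stock has to be tested as a treatment of its own, even when it has lost all color.

Here, only separate reagents were carried over. The cysteine first met acidified nitrite minutes before use, so no donor existed to decay between Monday and Wednesday. His reference sections were untreated, so no spent donor entered the comparison from that side either. An additional aged-stock group would address a material he never used.

For each run, he should calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal), using that day's sections throughout. He can then summarize the normalized values while showing the variation between runs. Any later claim about mechanism will need the usual thiol reversal and a second fresh S-nitrosothiol.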